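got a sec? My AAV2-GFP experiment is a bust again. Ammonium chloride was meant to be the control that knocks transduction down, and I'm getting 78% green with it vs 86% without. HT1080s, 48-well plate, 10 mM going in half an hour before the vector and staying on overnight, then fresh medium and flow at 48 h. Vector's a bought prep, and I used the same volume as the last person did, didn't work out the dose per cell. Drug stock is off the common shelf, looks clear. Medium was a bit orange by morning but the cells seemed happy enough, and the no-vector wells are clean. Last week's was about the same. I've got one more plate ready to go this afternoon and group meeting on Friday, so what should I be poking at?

Most likely you're using too much vector. At 86% green the readout is near saturation and can hide real inhibition. Check median GFP in your existing files, as a clear drop would support that and give you something for Friday.

For this afternoon:

- Run your usual dose plus 1:10, 1:100 and 1:1,000, each with and without drug. Compare where untreated wells are 10 to 30% green, and calculate genomes per cell.
- Make fresh ammonium chloride and try 10 and 25 mM, keeping it in the inoculum. Use fresh medium with 20 mM HEPES at pH 7.4, since orange means acidic, which weakens the drug.
- Remove vector after two to four hours, leaving drug on overnight, because the block reverses on washout.

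If available, add 50 nM bafilomycin as a backup control.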